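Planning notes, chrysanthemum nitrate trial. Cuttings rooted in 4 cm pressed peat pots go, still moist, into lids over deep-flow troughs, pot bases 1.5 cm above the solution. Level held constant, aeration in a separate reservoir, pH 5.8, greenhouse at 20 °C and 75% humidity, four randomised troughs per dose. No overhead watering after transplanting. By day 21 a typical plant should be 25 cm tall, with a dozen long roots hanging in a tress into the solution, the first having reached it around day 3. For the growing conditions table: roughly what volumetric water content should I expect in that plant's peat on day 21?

My first thought is that peat hanging above the solution for three weeks without watering ought to dry out. A healthy 25 cm plant wouldn't tell me either way, since its submerged roots could support it with the pot wet or dry. I need a water balance for the peat itself.

Each pot has a volume of roughly 50 mL and starts with perhaps 35 mL of water. At 20 °C and 75% humidity, I'd allow a few millilitres of evaporation daily, so it should stay moist until day 3 but would be largely dry by day 21 without resupply. Aeration happens elsewhere, so there is no bubble spray, and the constant level rules out occasional flooding. Humid air under the lid slows drying from below but cannot keep peat wet. Water leaking from inside the roots at night probably adds little.

But the roots hang in a tress, and a dozen wet roots touching one another make a wick. The channels between them are fractions of a millimetre across, narrow enough to lift water several centimetres, and my gap is only 1.5 cm. They emerge directly from the peat, which should still be wettable when the bundle forms. Is the flow enough? A single channel of 0.1 mm radius across that gap, pulled by a few centimetres of extra suction, could carry tens of millilitres a day. Even a very imperfect bundle should cover evaporation, while the submerged roots supply most of the transpiration.

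That leaves the peat connected to a water table just beneath it, at a suction of only several centimetres, where pressed peat remains close to container capacity. I'll enter about 75% by volume, marked as an estimate, with a plausible range of 65 to 85%. An odd plant with widely separated roots risks drying, but I'm fairly sure the typical pot will be wet.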